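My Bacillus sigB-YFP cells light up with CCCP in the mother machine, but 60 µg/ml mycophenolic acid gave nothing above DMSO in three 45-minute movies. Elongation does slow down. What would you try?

I'd run a much longer movie first, because 45 minutes is almost certainly too early. CCCP blocks ATP production directly and gives a transient response within tens of minutes. MPA is much slower, probably because it acts indirectly by depleting guanine nucleotides. At your dose, expect roughly three hours to half-maximal signal, then a sustained plateau, though timing can vary with the setup. The slower elongation suggests the drug is arriving, and CCCP shows the reporter works.

Record an hour of baseline, then at least 10 hours in MPA, imaging every 10 minutes. Use dye to time the drug's arrival at the cells. Compare mean and single-cell traces against matched DMSO, and score where the mean levels off, probably around 6 to 8 hours. Finish with CCCP as a positive control.

If there is still no signal, I'd check these in order:

- The dose may be wrong for your medium. Try 15, 30, 60 and 120 µg/ml from fresh stock, aiming for clearly slower but continuing growth, since severe GTP depletion also limits YFP synthesis.
- Purines in rich medium may blunt the effect, because guanine salvage bypasses the MPA block. Try a defined, purine-free medium.
- Continuous flow may keep cells too well fed. MPA primarily lowers GTP, whereas RsbP activation tracks more closely with falling ATP, so slow growth doesn't guarantee induction.

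Alongside the movie, run the dose series in flasks and take hourly snapshots over the same period. Induction only in flasks points to chip conditions, and agarose pads would be a good fallback. If you just need dependable energy stress, stay with CCCP or use glucose limitation.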